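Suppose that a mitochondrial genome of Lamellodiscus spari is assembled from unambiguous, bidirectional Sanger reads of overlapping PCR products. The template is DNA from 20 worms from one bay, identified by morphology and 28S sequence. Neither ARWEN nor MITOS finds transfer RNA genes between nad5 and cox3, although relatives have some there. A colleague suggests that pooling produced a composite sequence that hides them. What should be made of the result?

I start by picturing one mitochondrial DNA molecule in one of these worms. It is released during lysis, mixes with copies from 19 other animals, and waits in buffer. It may be nicked or broken, but nothing there neatly removes its transfer RNA genes. During PCR, it is copied between the primers, and a partly extended strand may occasionally finish on another worm's template. That makes a chimera, but a switch between homologous positions preserves the genes that both parents carry.

Could the mixture still hide something? Worms of one species from one bay probably differ by scattered substitutions, which would give double peaks if common and go unseen if rare. To conceal several genes of roughly 60 to 70 bases each, pooling would have to scramble or delete a substantial stretch. A common length variant would throw the traces out of register beyond the indel, which doesn't fit unambiguous reads in both directions. A shorter variant could amplify preferentially, but it would have to exist already and dominate almost completely, and nothing here suggests that. I therefore find the colleague's explanation unlikely.

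I take the annotation a little more seriously, because flatworm mitochondrial transfer RNAs can lack an arm and escape detection. Still, both programs allow for unusual structures, so missing a whole cluster is much less likely than missing one odd gene. If the interval is too short to hold them, that settles it. If it is long, I would inspect it for anticodon stem-loops and align it with the relatives' genes.

I would accept that this interval lacks recognizable transfer RNA genes in the predominant sequence, most likely through rearrangement. Next I would look for those particular genes elsewhere among the expected 22, since finding them would establish relocation rather than loss. Pooling gives no good reason to resequence individual worms.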